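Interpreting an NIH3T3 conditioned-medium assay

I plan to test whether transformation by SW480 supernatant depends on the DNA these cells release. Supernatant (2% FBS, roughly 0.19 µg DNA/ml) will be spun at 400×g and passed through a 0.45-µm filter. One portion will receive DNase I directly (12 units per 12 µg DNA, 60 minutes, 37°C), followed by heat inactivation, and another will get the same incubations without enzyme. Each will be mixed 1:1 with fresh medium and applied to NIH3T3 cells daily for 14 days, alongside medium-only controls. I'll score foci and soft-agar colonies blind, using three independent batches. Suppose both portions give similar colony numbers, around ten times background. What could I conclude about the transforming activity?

I'll start with how the DNA leaves SW480 cells. Much of it will be wrapped in nucleosomes or associated with vesicles and other complexes. The 400×g spin and filter remove cells and large debris, but let nucleosomes and small vesicles through. DNase I cannot cross an intact membrane and cuts histone-bound DNA slowly. Could enough survive to matter? The protected fraction could well be substantial, and it may be the very fraction that enters cells best.

Next I'll check the digestion. Twelve micrograms at 0.19 µg/ml occupies about 63 ml, so the enzyme is at only about 0.19 units/ml. Units are defined on naked DNA in a favourable buffer, whereas this medium has inhibitory levels of salt and possibly actin from dead cells. I would expect incomplete digestion. Heating then stops the enzyme, and whatever survives reaches the NIH3T3 cells daily for two weeks. Similar colony counts could therefore reflect similar doses of the relevant DNA, or equally a factor such as a heat-stable growth factor.

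I could conclude that the supernatant has transforming activity in this assay that survives the heating and this DNase treatment, but I could not call it DNA-independent. I would measure surviving human DNA by Alu and mutant KRAS qPCR, using short and long amplicons, with a naked DNA spike to check enzyme activity. I would then compare stronger digestion with and without prior protease treatment and membrane disruption, using matched controls without nuclease because those treatments could destroy activity themselves.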